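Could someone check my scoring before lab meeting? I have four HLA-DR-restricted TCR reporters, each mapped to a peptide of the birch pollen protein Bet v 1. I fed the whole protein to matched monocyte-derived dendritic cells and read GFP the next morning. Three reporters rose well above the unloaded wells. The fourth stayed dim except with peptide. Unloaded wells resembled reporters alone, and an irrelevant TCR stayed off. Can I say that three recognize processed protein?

**Best answer:** Yes, comparing loaded with unloaded cells is the right test here.

That comparison can mislead when dendritic cells make the antigen themselves, as they do with ubiquitous self proteins such as Ro60. Their own copy may activate a reporter before you add anything, pushing the fold change toward one. In that setting you would run HLA blockade and its isotype on unloaded cells and compare quieter presenters, such as monocytes.

Bet v 1 is a plant protein, however, and human dendritic cells do not express it. Your unloaded wells are a true no-antigen baseline, so you do not need those extra arms.

For each reporter, subtract the unloaded percentage of GFP-positive cells from the loaded percentage. Call it positive if the increase exceeds replicate variation and any shift in the irrelevant TCR. You can show fold change alongside it.

Report the fourth as responding only to peptide under these conditions. Its baseline is low and the same protein preparation activates other reporters, so poor processing of its epitope is a reasonable interpretation.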